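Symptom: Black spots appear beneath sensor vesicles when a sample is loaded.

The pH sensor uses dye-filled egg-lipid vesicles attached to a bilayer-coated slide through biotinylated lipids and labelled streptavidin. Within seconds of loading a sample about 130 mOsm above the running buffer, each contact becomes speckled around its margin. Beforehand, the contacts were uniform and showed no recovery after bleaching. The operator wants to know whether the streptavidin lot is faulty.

Likely cause: Water leaving the vesicles has raised blisters that pushed intact bonds aside. Blaming failed bonds assumes that they cannot move, but bleaching only tests diffusion. Stretching drives them much harder. Dense layers also give way, producing small peripheral holes with almost no label.

Test: Repeat the loading on a fresh slide with a spectrally separate lipid dye, recording both labels from the start. Confirm that a membrane dome sits over each spot. Subtract background and total the streptavidin signal across the adhered area, following its outline as it spreads. Compare with an unshocked contact to allow for photobleaching. An unchanged total supports displacement, and an extra loss suggests breakage. Conservation has not been widely verified, so test several contacts. Do not expect bright rims, as the remaining layer usually stays fairly even.

Remedy: Keep the lot if the total holds. Match sample and buffer osmolarity, ideally within about 25 mOsm, to avoid most blisters. Assess contacts promptly, since bonds on a supported bilayer may break after several minutes.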